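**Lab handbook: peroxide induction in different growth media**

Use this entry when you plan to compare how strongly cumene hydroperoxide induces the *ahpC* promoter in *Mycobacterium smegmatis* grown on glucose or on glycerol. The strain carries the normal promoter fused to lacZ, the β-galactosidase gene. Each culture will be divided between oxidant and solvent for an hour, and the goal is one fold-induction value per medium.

1. **Take the induction value from lacZ mRNA.** With this strain and oxidant, β-galactosidase activity rises but understates the mRNA response. A solvent control does not correct that, and you cannot count on the gap being equal in both media.
2. **Harvest RNA from at least three independent cultures per medium.** Their scatter tells you whether a difference is convincing.
3. **Run quantitative RT-PCR with controls.** Omit reverse transcriptase from parallel reactions to detect DNA. Choose a reference transcript that holds steady under treatment, since a shifting one distorts the ratio.
4. **Calculate 2^(ΔCt control − ΔCt treated).** ΔCt is the threshold cycle of lacZ minus that of the reference. The formula requires near-perfect amplification efficiency.
5. **Require two passes before substituting the enzyme.** Activity must survive an hour with oxidant in extract from untreated cells, judged against solvent and oxidant-only blanks. Because extracts miss synthesis problems, background-subtracted activity per milligram of protein must also match the mRNA fold change in the same flasks, with tight replicates. Without both passes in each medium, compare the media by mRNA.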